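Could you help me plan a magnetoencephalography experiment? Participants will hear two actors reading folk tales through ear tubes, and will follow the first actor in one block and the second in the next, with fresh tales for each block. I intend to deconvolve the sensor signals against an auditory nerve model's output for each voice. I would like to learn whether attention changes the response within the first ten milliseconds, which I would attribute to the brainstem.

An early lag alone won't establish a brainstem origin. In EEG with competing resynthesized audiobooks, half-second pauses evoke attention-dependent cortical responses, and deconvolution turns them into a slow shift extending through zero lag. Your sensors also pick up cortex, so check for this and plan as follows.

First, reuse the tales. Swapping actors doesn't balance the material, since one reader's stories can give unequal responses without any attention task. Play each pair twice, switch the target, and counterbalance which comes first.

Next, mark the silences in each actor's isolated recording. Average the unmasked sensor data around silences grouped by duration, and set your cutoff to include those that evoke a response. The 490 ms cutoff used in EEG with capped pauses may not suit your readings.

Then replace the sensor data with zeros during either actor's qualifying silences, keeping every sample in place. Estimate attended and ignored responses from those same data.

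Finally, plot both far back into negative lags. Should a shift remain, try lengthening the mask to cover the response to speech restarting. Hold off on any brainstem claim until the baselines match.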